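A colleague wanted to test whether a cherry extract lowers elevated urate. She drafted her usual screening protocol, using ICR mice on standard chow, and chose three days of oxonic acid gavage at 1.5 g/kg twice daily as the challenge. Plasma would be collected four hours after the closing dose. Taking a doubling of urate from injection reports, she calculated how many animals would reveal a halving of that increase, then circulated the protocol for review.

The main weakness is that the extract may have no increase to reverse. Under these conditions, oral oxonic acid can leave urate close to saline values, apparently through incomplete uricase inhibition. She should revise the work in this order.

First, she should drop the assumed doubling. A borrowed effect size must match her species, strain, route, dose, duration, purine intake and sampling time. For her present challenge, the working ratio is about one.

Second, she should select a more promising challenge. Including 1.5 g/kg inosine in every dose brings urate to about 120 µM, which is merely low normal for a person. Alternatively, oral potassium oxonate alone at 250 mg/kg daily for seven days can raise serum urate in male Kunming mice fasted before sampling. That option requires checks for kidney injury, and its fold rise and best sampling time are unclear. Strain alone should not be credited for the contrast.

Third, and most importantly, she should pilot it, because support for either expectation is slim and other laboratories' results are mixed. She needs saline and inhibitor groups, plus inosine and combination groups if applicable, sampled at around one, two, four and eight hours. Inhibitor alone is the background control for the combination, and inosine alone reveals the precursor's own effects. The measured rise should determine the size of the extract experiment.

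Fourth, her assay must quantify baseline samples. For the combination, a highest standard near 300 µM is a sensible start, with both ends revised after the pilot. Plasma should go straight into ice-cold 5% perchloric acid and be measured within a day. Stocks should be fresh at about 0.5 mg/mL, since alkaline 5 mg/mL stocks can crystallize in prolonged cold storage.

Finally, any claim about tissue requires tissue urate measurements. She should also avoid delayed endpoints, because plasma returns toward baseline unaided within one to three days after dosing stops.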